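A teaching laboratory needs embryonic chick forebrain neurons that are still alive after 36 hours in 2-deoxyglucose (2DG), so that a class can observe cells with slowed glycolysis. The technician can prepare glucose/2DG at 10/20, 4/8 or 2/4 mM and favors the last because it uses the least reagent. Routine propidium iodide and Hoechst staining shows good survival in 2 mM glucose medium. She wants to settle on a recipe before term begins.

**Question 1. Should the three recipes be equally safe, and which is most suspect?**

They should not be assumed equivalent, and 2/4 mM is the most suspect. In cultured mouse neurons, reducing both sugars at a 1:2 ratio increases death even though there is less inhibitor, while 10/20 mM can spare survival. The ratio alone sets glucose flux only near saturation. Glucose transporters half-saturate in the millimolar range, so dilution can reduce the remaining flux, and a small supply also runs out earlier. That neurons die from falling below a minimum flux is plausible but unproven.

**Question 2. Does good survival in 2 mM glucose justify the cheapest recipe?**

No. It shows that 2 mM is adequate when nothing competes for transport or hexokinase. Adding 2DG can make the same supply inadequate, so survival must be measured in the mixture itself.

**Question 3. How should she choose?**

She should first culture neurons in 10, 4 and 2 mM glucose alone for the full 36 hours. Next, she should test all three mixtures, starting from 10/20 mM, each beside a control with equal glucose and with mannitol substituted for 2DG. For every condition, she divides the propidium iodide-positive count by the Hoechst-positive count, then compares mixture with control across separate dissections.

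She keeps a recipe that adds no death and follows it beyond the class period, perhaps to 60 hours. If neurons die, she should try extra glucose instead of a more dilute mixture. Finally, she checks that the selected recipe slows glycolysis, for example by finding lower NADH/NAD+ after roughly two hours.

The mouse evidence is thin and establishes no safe concentration for chick neurons, so her own counts must decide. She should retest if the class dishes differ in density, medium volume, glial content or other fuels.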